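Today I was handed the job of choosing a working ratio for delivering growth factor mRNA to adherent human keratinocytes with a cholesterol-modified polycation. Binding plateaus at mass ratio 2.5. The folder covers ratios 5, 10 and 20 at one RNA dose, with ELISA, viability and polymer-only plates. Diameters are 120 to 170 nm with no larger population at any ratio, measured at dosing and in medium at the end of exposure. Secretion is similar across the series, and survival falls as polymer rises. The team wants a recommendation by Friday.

Binding RNA and keeping particles dispersed are separate jobs, and an amphiphilic polycation can need a higher ratio for the second. When it falls short, even well-encapsulated, strongly positive complexes can gather into micron-sized masses. Those probably settle on the cells and can make the leanest formulation the harshest and most active. So I need to look at size before trusting the idea that less polymer is gentler.

The folder already answers that. Every ratio is below 200 nm, with nothing larger, both when added and after its time in medium. There are no aggregates to account for, and survival runs in the direction I would expect from polymer dose. I can skip an acidic remix and an uptake time course and make the usual selection.

First, I will subtract the blanks and express viability relative to untreated cells on the same plate, keeping independent preparations separate so that I can see their spread.

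Second, I will compare each ratio with its polymer-only wells. A parallel decline would support excess carrier as the source of harm. I don't need an exact match, since bound RNA masks some of the charge.

Third, I will convert the ELISA readings to concentrations, check that they lie within the standard curve and subtract what untreated keratinocytes secrete. Secreted growth factor is what the team needs, so it is the right endpoint for this choice.

Fourth, I will take the lowest tested ratio that meets their secretion and survival requirements. Ratio 5 gives similar output with the healthiest cells, so that is my recommendation.

Finally, I will have it confirmed with a fresh batch and record the mixing buffer, incubation time and dose. My recommendation covers those conditions only. Anyone who later wants to go below 5 will need new diameters, because the existing measurements stop there.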